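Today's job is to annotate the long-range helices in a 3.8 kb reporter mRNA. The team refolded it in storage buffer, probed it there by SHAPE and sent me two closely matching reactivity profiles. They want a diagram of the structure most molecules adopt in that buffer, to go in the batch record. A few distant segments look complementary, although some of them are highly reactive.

Do those reactive segments deserve a second chance? They would if I were hunting for functional contacts, since fleeting or protein-assisted pairings can be hidden by SHAPE restraints. I would then draw candidates from an unrestrained fold too. But this diagram concerns the majority structure in the buffer that was probed, so high reactivity is relevant evidence against a helix. I will run the ordinary SHAPE-directed fold on the full sequence, with no distance limit, draw the high-probability helices and mark uncertain regions.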